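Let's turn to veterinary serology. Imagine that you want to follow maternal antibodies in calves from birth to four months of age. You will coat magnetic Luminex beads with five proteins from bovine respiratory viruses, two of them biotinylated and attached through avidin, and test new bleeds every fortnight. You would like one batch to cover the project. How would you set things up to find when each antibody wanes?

Most people would refrigerate the batch, as the label on the uncoupled beads advises, but that advice doesn't account for the protein you attach. With HIV and SIV antigens, weeks at 4°C can send some signals up and others down, especially for biotinylated antigens. Unstable protein is the probable explanation. For your calves, that is a risk to check, because fading beads would look like waning antibody, and no single plate correction fixes opposing shifts.

Freezing is the first thing to try, although your proteins must show that they tolerate it. As soon as you've coupled, block and resuspend in PBS at pH 7.4 plus 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Store one-run tubes at −80°C and leave some beads refrigerated.

The next day, test both on one plate against freshly thawed control serum, titrated in triplicate. A difference larger than replicate noise points to freeze-thaw injury. Repeat at four to six weeks, adding newly coated beads to reveal which stock, if either, has changed. Then, for each antigen, use the storage that held its signal.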